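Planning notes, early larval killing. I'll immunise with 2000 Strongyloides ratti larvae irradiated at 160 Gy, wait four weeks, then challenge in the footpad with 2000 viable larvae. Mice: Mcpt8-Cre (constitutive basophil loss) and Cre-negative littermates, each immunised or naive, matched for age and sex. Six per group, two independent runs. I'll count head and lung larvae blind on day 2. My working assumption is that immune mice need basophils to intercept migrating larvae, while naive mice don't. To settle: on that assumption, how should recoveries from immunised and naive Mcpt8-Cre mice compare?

Let's draw four bars for day 2 recovery, starting with the Cre-negative littermates. Naive mice let larvae travel from the footpad to the lung and head, so that bar is high. Immunised mice intercept many on the way, so theirs is low. Now we remove basophils. By our assumption the naive bar stays put, while the immunised bar rises because the protection gained from immunisation can no longer operate.

Could we be mistaking delay for killing? We are taking a snapshot of moving larvae, so a shift in timing could alter the counts. But day 2 is the appropriate window for these tissues, we sample both sites, and each genotype has its own naive baseline. It would take a substantial timing shift specific to immunised Cre mice to mislead us, and we have no particular reason to expect one. Leftover immunising larvae are no real concern either, since they should have left these tissues or died well within four weeks.

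We should also notice that these mice lack basophils during immunisation as well as at challenge. If that badly impaired priming, we would lose protection even if basophils never touched a larva. Basophils are often dispensable for type 2 priming, so a complete failure seems unlikely, and it would push the bar in the same direction anyway. It limits what we can say about when basophils act, but leaves the prediction intact.

So, on our assumption, immunised Mcpt8-Cre mice should yield about as many head and lung larvae as naive Mcpt8-Cre mice. Both should resemble naive littermates, with only the immunised littermates clearly low. We read that as a smaller immunisation effect in the Cre mice, tested as the genotype by immunisation interaction. An intermediate bar would suggest a partial requirement, while equally strong protection in both genotypes would count against our assumption.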